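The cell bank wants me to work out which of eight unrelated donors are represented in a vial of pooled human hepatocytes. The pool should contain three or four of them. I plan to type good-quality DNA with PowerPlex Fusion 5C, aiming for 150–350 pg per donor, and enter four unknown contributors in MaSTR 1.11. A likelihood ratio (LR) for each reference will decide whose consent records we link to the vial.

My instinct is to read the "sub-source" result, but that is the Simple LR, which takes no account of contributor position. Should this be a pool of three, a four-person model would hand absent donors Simple LRs on the order of ten thousand to tens of billions. I would link the wrong records.

The Overall LR, shown as "sub-sub-source", asks what I actually need. It scores a donor in the same position at every locus, then averages those whole-profile scores across positions. Under that overcount, absent donors get no further than about 1 and real ones keep strong support.

Its weakness is a count that is one short. Most minor or equal donors then drop below 1, which matters greatly in an evenly mixed pool. A second run costs only about 3–30 minutes, though I don't know how much it gains when the composition is unknown. I'll first check our setup on a defined pool, at its real count and one higher, with donors and non-donors. Then I'll model the vial as three and as four, assign donors by Overall, and tell the bank which assignments depend on the count.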